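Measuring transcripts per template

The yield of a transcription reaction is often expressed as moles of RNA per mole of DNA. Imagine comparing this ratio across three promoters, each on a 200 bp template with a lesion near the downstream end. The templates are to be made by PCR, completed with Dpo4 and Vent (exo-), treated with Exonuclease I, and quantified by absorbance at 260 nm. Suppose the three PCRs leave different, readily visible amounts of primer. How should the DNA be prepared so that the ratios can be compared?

Remove the polymerases and dNTPs on a silica column as soon as bypass is complete, and digest afterward. If Exonuclease I is simply added to the bypass mixture at 37 °C, the remaining primers can be converted into dimers. Working experience, rather than controlled comparison, is the source of this rule. The probable cause is extension of briefly paired primers by Dpo4.

Duplex dimers escape a nuclease that is specific for single strands. Any that reach the final sample absorb at 260 nm and are counted as template, which lowers the calculated RNA yield per template. Unequal contamination could then pass for a difference between promoters.

After the column, place the DNA in exonuclease buffer containing magnesium. Use 0.5 µl of heat-labile Exonuclease I per 100 µl for 4 min at 37 °C, chill on ice while the block warms, and inactivate at 80 °C for 1 min. Repurify into 50 µl of 10 mM Tris-HCl, pH 8.0, and examine by native and denaturing PAGE. Prepare all three templates this way, and use the absorbance of these final eluates to calculate the ratios.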